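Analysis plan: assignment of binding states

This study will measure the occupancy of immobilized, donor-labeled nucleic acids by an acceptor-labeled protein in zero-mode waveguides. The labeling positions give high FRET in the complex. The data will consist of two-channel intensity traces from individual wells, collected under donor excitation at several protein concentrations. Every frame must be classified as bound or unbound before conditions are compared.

We will classify frames by M = A × (D − D0)², using corrected acceptor (A) and donor (D) intensities after excluding donor blinks and bleaching. D0 will be each molecule's median unbound donor level. Frames will count as bound above a single threshold chosen separately for each trace, in the gap between baseline and clearly anticorrelated events.

FRET efficiency will not determine states, because surface-adsorbed protein raises acceptor emission even when only the donor is excited, producing false binding. Such protein leaves the donor undimmed, so M stays near zero. Assignments will be checked against both channels.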